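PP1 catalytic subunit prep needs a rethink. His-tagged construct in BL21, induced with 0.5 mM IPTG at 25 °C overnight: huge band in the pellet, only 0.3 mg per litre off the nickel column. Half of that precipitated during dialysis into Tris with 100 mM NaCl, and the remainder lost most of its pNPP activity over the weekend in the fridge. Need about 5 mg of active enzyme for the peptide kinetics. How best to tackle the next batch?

I'd express it colder, with manganese and chaperones, and keep it in high salt throughout. PP1 folds poorly in E. coli, which explains the pellet. Low salt probably caused the precipitation, while metal loss and oxidation are the likeliest reasons for the lost activity.

Co-express GroEL/GroES, for example from pGro7, in LB with 1 mM MnCl2. Induce the chaperones with 2 g/l arabinose early in growth. At an OD600 of 0.6 to 0.8, chill the cultures, add 0.1 mM IPTG and grow for about 20 hours at 10 °C, or 16 °C if that is your shaker's limit. Try one litre first and scale from its active yield, allowing for four to six litres.

Lyse in 50 mM Tris pH 8.0, 700 mM NaCl, 5 mM imidazole, 1 mM MnCl2 and 0.1% Triton X-100, avoiding EDTA and phosphate. Run the nickel column cold, adding a wash with 5 mM ATP and 10 mM MgCl2 if GroEL comes along. Replace dialysis with same-day gel filtration into 20 mM Tris pH 7.5, 500 mM NaCl, 1 mM MnCl2, 0.5 mM TCEP and 10% glycerol. Add the manganese fresh, because it oxidises in alkaline buffer. Keep the protein around 1 mg/ml or below, snap-freeze single-use aliquots for storage at −80 °C, and compare pNPP activity before and after thawing.

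Meanwhile, give some old enzyme 1 mM MnCl2, 2 mM DTT or both for 30 minutes. Rescue by manganese points to metal loss, rescue by DTT to oxidation, and no rescue suggests irreversible damage or aggregation.

If the yield stays low, try PP1α residues 7 to 300, which behaves better and suits kinetics unless you need the regulatory tail. I'd leave refolding the pellet as a last resort. Also recheck that 5 mg target, since peptide assays usually need only nanomolar enzyme and 0.5 mg covers thousands of wells. Dilute into buffer with 0.1 mg/ml BSA to limit losses on plastic.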